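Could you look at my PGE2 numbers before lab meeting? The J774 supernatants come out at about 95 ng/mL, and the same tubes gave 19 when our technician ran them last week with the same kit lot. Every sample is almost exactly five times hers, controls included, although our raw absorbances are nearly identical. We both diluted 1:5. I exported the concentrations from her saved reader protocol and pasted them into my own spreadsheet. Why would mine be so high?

Most likely the 1:5 dilution has been applied twice. Her saved protocol probably multiplies by five before exporting, and your spreadsheet then does it again, turning 3.8 ng/mL in the well into 19 and then 95. With matching absorbances and an exact fivefold difference, controls included, the problem is in the calculation and you don't need to rerun the plate for it.

Open the untouched export and look at one sample. If it already says about 19, check the dilution setting in her protocol and click on your spreadsheet's final concentration cell to find the second multiplication. Remove that one, and your results should match hers.

Before changing the slides, confirm that her protocol really does include the factor. If it is set to 1 and she reported the export directly, she has left the correction out and your 95 would be right. If the export itself says 95, compare the dilution settings and standard concentrations in the two run files, in case the protocol was edited.

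You can settle it in a couple of minutes by reading one sample's %B/B0 off the standard curve by hand and multiplying by five once. A well concentration near 3.8 ng/mL means 19 is correct. A control with a known concentration gives you an independent check.

While you have the curve open, make sure the samples fall within roughly 20 to 80% B/B0, since 3.8 ng/mL is above the top standard of many PGE2 kits. If yours are outside the range, call the absolute values provisional and try 1:50 and 1:100 next time.

For lab meeting, show the corrected values once the hand check agrees. Fold changes and statistical comparisons within your run are unaffected by a common multiplier. Label the exported column "already corrected for dilution" if that proves true, and check any earlier experiments that went through the same spreadsheet.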